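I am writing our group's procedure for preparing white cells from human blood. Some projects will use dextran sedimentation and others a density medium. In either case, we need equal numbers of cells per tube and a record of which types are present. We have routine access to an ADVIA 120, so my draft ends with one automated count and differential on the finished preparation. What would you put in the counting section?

I would specify separate measurements for quantity and composition. Both of your isolation procedures trigger myeloperoxidase release from neutrophils, however gently they are performed. The ADVIA then reads some depleted neutrophils as monocytes, making its differential unsuitable for the finished preparation.

Begin with a full count on fresh blood to describe the donor. Standardise the isolation time and minimise centrifugation.

For quantity, use the preparation's baso-channel leukocyte concentration, which is based on nuclei and remains valid. The volume to dispense is the target cell number divided by that concentration.

For composition, require lineage-marker flow cytometry or a stained cytospin, choosing flow whenever monocytes must be measured closely. Record each fraction multiplied by the cells per tube, together with its source. An unflagged printout should not excuse anyone from this step.

Allow whole-blood percentages as a shortcut only for dextran preparations, and only after they have matched one of those methods in your initial donors. That comparison is also a chance to gauge the analyser's error, whose size has not been established.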